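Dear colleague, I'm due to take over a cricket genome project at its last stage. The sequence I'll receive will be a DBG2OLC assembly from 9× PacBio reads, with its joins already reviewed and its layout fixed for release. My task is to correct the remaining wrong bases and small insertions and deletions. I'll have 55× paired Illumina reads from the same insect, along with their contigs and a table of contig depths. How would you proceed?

Most people would map all the good Illumina reads and run Pilon, and that is just what you should do. Selecting contigs by depth and length comes up earlier, when DBG2OLC uses them as anchors to overlap long reads. At that stage it gives a longer, more contiguous genome in the spider Stegodyphus dumicola with low PacBio coverage. Your layout is fixed, and base correction works from read alignments without any anchors. Withholding reads because of the contig they came from would just leave some regions with less evidence.

First, remove adapters and low-quality sequence from the Illumina pairs. Align all surviving pairs to the assembly with BWA-MEM, then sort and index the alignments.

Next, run Pilon with that file as `--frags`, using `--fix snps,indels` to confine it to small corrections and `--changes` to log them. If memory is tight, process the assembled sequences in batches.

Finally, realign the reads to the corrected sequence and repeat until few changes remain. Leave the contig table aside and release the polished genome.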